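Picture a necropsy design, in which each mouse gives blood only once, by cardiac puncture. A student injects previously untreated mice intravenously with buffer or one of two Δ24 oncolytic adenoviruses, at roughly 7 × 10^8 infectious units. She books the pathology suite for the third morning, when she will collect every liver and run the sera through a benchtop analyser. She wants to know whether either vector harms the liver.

She needs two cohorts per treatment, buffer included: one collected around 12 hours and another at 48–72 hours. In each, she should compare ALT, AST and LDH with the matching controls. Why pay for both? Capsid-associated Kupffer cell death brings an early enzyme rise that can vanish before her appointment. Damage linked to viral gene expression comes later and can be severe, so neither cohort can vouch for the other. Laboratories see different patterns, so before adopting these hours, run a short time course with your own vector and strain.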